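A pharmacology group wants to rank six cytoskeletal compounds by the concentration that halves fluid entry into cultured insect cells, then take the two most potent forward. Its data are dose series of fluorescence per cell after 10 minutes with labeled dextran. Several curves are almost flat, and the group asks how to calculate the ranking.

Dextran enters at rate J and leaves with rate constant k, so dF/dt = J − kF and F = (J/k)(1 − exp(−kt)). Only for t < 0.2/k does F approximate Jt within about 10%. Later it approaches J/k, so compounds slowing both directions, as Latrunculin A can, appear weak. For an illustrative k of 0.2 per minute, the limit is 1 minute. Repeat the dose series with 1-minute pulses and rank those. Check k separately by loading untreated cells, washing, and measuring initial fractional loss per minute in compound or vehicle.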